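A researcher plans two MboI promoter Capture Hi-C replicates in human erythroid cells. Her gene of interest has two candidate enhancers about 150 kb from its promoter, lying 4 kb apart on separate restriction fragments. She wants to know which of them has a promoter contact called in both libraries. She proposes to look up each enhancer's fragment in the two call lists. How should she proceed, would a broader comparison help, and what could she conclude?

Compare the exact fragments, as she proposes.

**1. Which feature of the case settles this?**

The candidates are only 4 kb apart. Distinguishing them requires evidence at fragment level. A 20 kb matching window would let a call at one enhancer count as confirmation of the other, erasing the distinction she wants to make.

**2. When would matching nearby calls be useful?**

It helps when estimating overall reproducibility or assembling a broad loop set. Peaks often recur slightly displaced, so exact overlap understates agreement. Outcomes vary from lab to lab, and anyone using a window for those purposes should test it against shuffled calls. Her question concerns which particular fragment has support, whatever the reason for such displacement.

**3. What should she record and conclude?**

She should record each bait and enhancer pair by fragment ID in each library, avoiding ChiCMaxima's zero distance, which also counts adjacent fragments. A missing call does not prove that contact is absent. She should report an enhancer as having a replicated contact only when its own fragment is called in both libraries.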